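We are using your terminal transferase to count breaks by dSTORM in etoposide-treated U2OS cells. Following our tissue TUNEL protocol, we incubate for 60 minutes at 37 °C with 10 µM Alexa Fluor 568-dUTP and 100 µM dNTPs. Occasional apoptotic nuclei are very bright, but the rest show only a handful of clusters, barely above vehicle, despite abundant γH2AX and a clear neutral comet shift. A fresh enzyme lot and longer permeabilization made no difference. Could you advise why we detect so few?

The likeliest cause is the 100 µM unlabelled dNTPs combined with the short incubation. TdT appears to add bulky dye nucleotides much more slowly than natural ones, so many breaks will receive no dye and go uncounted. Apoptotic nuclei have enough ends to look bright regardless. We suggest the following, in order:

1. Use 50 µM labelled dUTP and 10 µM total dNTPs, keeping the cobalt-containing buffer, and incubate for about 12 hours at 37 °C in a dark, well-humidified chamber. The optimum is uncertain, so vary the time and dNTPs (including none) on identically treated coverslips. Choose conditions where background-subtracted counts level off while the no-enzyme control stays low.
2. If counts stay low, suspect trapped topoisomerase II. It is covalently attached to the 5′ ends and can shield the recessed 3′ hydroxyls, which the comet assay and γH2AX do not need to be accessible. Try 15 to 30 minutes of drug washout before fixation, accepting some repair, or titrate proteinase K from about 1 µg/mL, accepting some loss of structure and epitopes.
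3. If labelling is visible but localizations are sparse, use EdUTP with Alexa Fluor 647 click detection, or BrdUTP with an antibody. These small nucleotides incorporate more readily, so may not need the long reaction, and that dye blinks better.

To distinguish these, compare the old and new conditions on etoposide, vehicle and lightly DNase-treated cells, with a no-enzyme control. Improvement in both damaged samples indicates that the reaction was limiting, whereas improvement only with DNase suggests blocked ends. Treat the final counts as relative, since some ends may stay dark and TdT also labels single-strand breaks.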